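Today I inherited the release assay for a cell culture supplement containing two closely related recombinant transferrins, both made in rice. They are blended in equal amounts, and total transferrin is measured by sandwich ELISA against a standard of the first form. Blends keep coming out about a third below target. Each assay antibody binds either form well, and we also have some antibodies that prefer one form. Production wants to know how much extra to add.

I doubt I can call this missing protein yet. If the second form responds weakly once captured, a correct blend will read low. Good binding by each antibody alone cannot exclude that, and neither would linear dilutions.

The decisive check is to quantify each purified, rice-made form by A280, using the appropriate extinction coefficient, and titrate both in supplement buffer on one plate. For the second form, r is its reading on the first form's curve divided by its known concentration. An equal blend should then read roughly (1 + r) / 2 of its true total. I cannot guess r beforehand.

If r falls outside our tolerance around one, each form needs its own standard and a specific assay. Lacking a fully specific antibody, I can capture both, mask the unwanted form with unlabelled antibody, wash, and detect. The blocker must stay on that form, leave the target quickly and compete with the detector, so I will screen the whole sequence by biolayer interferometry. Then I will titrate it until the unwanted form reads blank and confirm recovery at several blend ratios. Meanwhile, production should add nothing.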